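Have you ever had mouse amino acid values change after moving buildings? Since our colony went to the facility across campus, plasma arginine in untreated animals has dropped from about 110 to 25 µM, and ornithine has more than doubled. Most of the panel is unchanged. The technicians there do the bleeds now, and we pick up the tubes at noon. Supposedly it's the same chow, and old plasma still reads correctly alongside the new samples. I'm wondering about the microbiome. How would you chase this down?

I'd look at what happens to the tubes before noon. Arginine falling while ornithine rises, with little else changing, is the classic sign of arginase working in blood after collection. Your old plasma reading correctly clears the assay, but the move also changed who bleeds the mice and probably how long the blood sits.

Delayed spinning is likeliest, even if the tubes wait on ice. Mouse blood can lose most of its arginine in a couple of hours despite chilling, EDTA and a clean draw. How consistently that happens is uncertain, so test it there. Next is a different bleeding technique, since hemolysis can release arginase, as does nicking the liver during cardiac puncture. Watch one session and note the route, anesthetic, tube type, temperature and time to centrifugation. Check that you're still getting plasma rather than serum, and look for pink samples. Also add arginine and ornithine in your existing data. You've lost about 85 µM of arginine, so a similar gain in ornithine would support direct conversion.

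Then take ice, dry ice and a small centrifuge across campus. Have the technicians bleed four to six untreated mice and split each sample, spinning and freezing half immediately while the other half follows the usual noon routine. Bleed a few cagemates yourself the old way and process those immediately too. If only the noon halves are low, it's the wait. If both halves are low but your own bleeds are near 110 µM, it's the collection.

For a delay, have the facility use chilled EDTA tubes, spin each one straight after the draw at about 2,000 g for 10 minutes at 4 °C, and leave the plasma on dry ice for you. Store it at −80 °C and deproteinize promptly on thawing, since plasma contains arginase too. If they can't spin, ice plus an arginase inhibitor such as nor-NOHA is a fallback to validate against immediate spinning at your longest hold. For hemolysis, return to your old route, avoid squeezing or hard suction, and remove the needle before emptying the syringe.

Only if your own fresh samples are also low would I pursue the animals, starting with feeding times, chow lot and autoclaving, ALT and health reports, and then the microbiome. Meanwhile, don't pool arginine or ornithine results from before and after the move, or report the new ones as circulating levels. Tubes are affected unevenly, so recollect the samples that matter rather than applying a correction factor.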